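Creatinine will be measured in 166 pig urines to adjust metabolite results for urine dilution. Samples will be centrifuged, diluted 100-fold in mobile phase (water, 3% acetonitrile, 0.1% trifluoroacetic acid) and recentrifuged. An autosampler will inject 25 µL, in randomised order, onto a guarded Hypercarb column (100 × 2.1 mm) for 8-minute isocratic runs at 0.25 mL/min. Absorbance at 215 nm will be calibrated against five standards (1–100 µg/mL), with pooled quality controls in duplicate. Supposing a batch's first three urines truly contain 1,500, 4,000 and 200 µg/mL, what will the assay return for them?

After dilution, I have 15, 40 and 2 µg/mL, all within calibration. Creatinine stays soluble in the acidic diluent, so centrifugation and tube surfaces should remove very little, and conversion from creatine should be slight over these times. Trifluoroacetic acid aids retention and absorbs at 215 nm, but matching diluent to mobile phase keeps that background steady and makes 25 µL a tolerable injection.

Could the second urine inflate the third? A 10% error requires 0.2 µg/mL, or 0.5% carryover. A washed injector typically carries over roughly 0.1% or less, adding at most about 4 µg/mL to the reported result. Small, protonated creatinine has little affinity for seals or tubing and should clear the carbon within its run.

I also consider urinary aromatics, which graphite holds much more strongly. They could eventually foul the guard or emerge as broad late peaks, but each injection contains only 0.25 µL of urine. That is unlikely to matter by the third sample, and the pooled controls can reveal later drift.

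I expect approximately 1,500, 4,000 and 200 µg/mL after multiplying by the dilution factor, within ordinary assay error, which will be proportionally largest for the third.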